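# Use sarkosyl to capture His-tagged cationic fusions on nickel

His-tagged fusions of cationic antimicrobial peptides made in E. coli can bind nickel poorly even when soluble. If you clarify and load without detergent, you lose target in the flow-through and wash, and the eluate can be mostly contaminants. Overnight treatment with the detergent sarkosyl (N-lauroylsarcosine) improves capture, purity and yield. For GFP fusions, expect purity to roughly double or better.

1. Prepare lysate in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors.
2. Before clarifying, add one volume of 2% sarkosyl to nine volumes of lysate, giving 0.2%.
3. Mix gently for 15–18 hours at room temperature. Whether shorter or colder treatment works is not established.
4. Clarify, load and wash, then elute with a gradient to 500 mM imidazole in buffer containing 0.2% sarkosyl.
5. Remove the detergent. Dialysis against 166 mM sodium bicarbonate pH 8.0, with or without 333 mM NaCl, is workable. It leaves sarkosyl undetectable in β-galactosidase, but equally complete removal from cationic fusions is not established.

These steps work together, but the separate contributions of detergent and incubation are unknown. Sodium deoxycholate also gives high purity with a GFP fusion, whereas polysorbate 80 is a poor substitute.

One possible, untested explanation is that sarkosyl loosens the protein and exposes a masked tag. It may instead free the protein from aggregates, membrane fragments or nucleic acids. Adding it before clarification suits either explanation.

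The benefit covers GFP and interferon gamma fusions, and β-galactosidase without a cationic peptide also elutes purer. Other tags and hosts remain uncertain. β-Galactosidase keeps its structure and specific activity, and GFP remains fluorescent, but preservation of interferon or antimicrobial activity is not established, so assay yours after dialysis.

If you want to skip treatment or work in another system, split one lysate equally three ways: prompt loading, overnight without detergent, and overnight with sarkosyl. Using equal, excess resin, compare flow-through and wash by Western blot, then yield, purity, aggregation and activity after dialysis. This shows whether treatment helps, but not why. Adopt sarkosyl if it clearly recovers more pure, active, unaggregated protein; otherwise use the better alternative. If clipping appears, try shorter or colder treatment. If all bind poorly, check the tag and resin.

Keep the usual detergent-free purification if your protein already binds well and elutes pure. If the tag is cleaved or the resin is stripped or overloaded, fix that instead. If sarkosyl irreversibly inactivates your protein, try deoxycholate. Otherwise, purify your cationic fusion with the overnight sarkosyl treatment.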